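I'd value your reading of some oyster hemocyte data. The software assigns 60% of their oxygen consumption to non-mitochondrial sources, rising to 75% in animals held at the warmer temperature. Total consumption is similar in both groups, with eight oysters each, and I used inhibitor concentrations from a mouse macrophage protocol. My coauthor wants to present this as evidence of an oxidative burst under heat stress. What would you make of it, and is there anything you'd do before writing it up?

I wouldn't call this an oxidative burst yet. The software labels whatever survives rotenone and antimycin A as non-mitochondrial, and 60% in your controls makes me suspect that much of it is still mitochondrial. A burst would also usually add to total consumption, whereas yours is unchanged.

I'd test three explanations, in this order:

1. Inhibition may be incomplete, since mouse doses need not transfer to oyster cells in saline medium. Titrate both inhibitors from about 0.5 to 10 µM, with solvent controls, and wait for a plateau. If the residual rate falls further, the original protocol was inadequate.

2. Oysters have a mitochondrial alternative oxidase that bypasses the antimycin block and could increase under stress. Add salicylhydroxamic acid, starting around 1 mM, after saturating antimycin, both with and without rotenone. A further drop supports this route, although the drug also inhibits some peroxidases.

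3. NADPH oxidase may really contribute. Look for extracellular superoxide using cytochrome c or WST-1 reduction that is blocked by superoxide dismutase, with zymosan as a stimulus. Sensitivity to DPI is only supporting evidence, because it also inhibits mitochondrial flavoproteins.

The first two can share a plate, using hemocytes from both temperature groups at one assay temperature. Check viability and hemocyte composition too, as warming can change both.

Before that, plot absolute rates per cell for each oyster and check that they are well above background, since percentages of small signals are unstable. Test the group difference with oysters as the replicates, bearing in mind that one tank per temperature would confound tank with treatment. Your figures could equally reflect inhibitor-sensitive respiration falling from 40% to 25% of the total.

If no more experiments are possible, report that "the fraction of oxygen consumption resistant to rotenone and antimycin A was higher in warm-held animals", provided the statistics support it. State that the doses were not validated in oysters, and offer a burst as one possibility in the discussion.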